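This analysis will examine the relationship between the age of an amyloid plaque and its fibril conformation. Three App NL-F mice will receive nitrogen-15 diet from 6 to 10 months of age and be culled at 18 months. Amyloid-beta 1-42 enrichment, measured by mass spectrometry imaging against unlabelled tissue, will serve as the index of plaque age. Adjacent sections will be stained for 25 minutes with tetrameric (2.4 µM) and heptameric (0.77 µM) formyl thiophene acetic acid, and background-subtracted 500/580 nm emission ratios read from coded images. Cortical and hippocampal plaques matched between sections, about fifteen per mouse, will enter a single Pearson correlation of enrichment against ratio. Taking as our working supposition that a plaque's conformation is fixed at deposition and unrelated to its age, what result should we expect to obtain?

I first need to know whether enrichment orders the plaques by age. NL-F mice begin depositing at around 6 months or later, so the pulse covers the earliest plaques, and those formed during the chase carry progressively less label. The index should therefore run in the right direction. If conformation is unrelated to age, any correlation would need some other link between enrichment and the emission ratio.

Pooling could provide one, since a mouse that ate more label might also happen to stain bluer. How much would that take? With about 45 plaques, significance requires a correlation of roughly 0.3 in either direction. Differences between mice would have to supply about 30% of the variance in both measurements, even with their means perfectly aligned. These animals share a genotype, diet schedule and staining protocol, and the ratio cancels overall brightness. Meanwhile, enrichment within each mouse should range from strongly labelled to nearly natural. I would expect that spread to dominate, and I see no reason for feeding and staining differences to align. Mixing regions is similar: cortex may deposit earlier than hippocampus, but it would also need a consistently different ratio, which the supposition gives me no reason to expect.

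I also wonder about sectioning, because a grazing cut could sample a plaque's less enriched, more heptamer-stained edge. That could couple the readings if many cuts missed the core, but plaques matched across adjacent sections will tend to be substantially sampled, and comparing their centres should keep the effect small.

Under the supposition, I expect a shapeless scatter with Pearson's r near zero, usually within about ±0.3, and no significant relationship. Marking points by mouse and region would readily reveal unexpected clustering. A clear slope that held within those groups would count against the supposition.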